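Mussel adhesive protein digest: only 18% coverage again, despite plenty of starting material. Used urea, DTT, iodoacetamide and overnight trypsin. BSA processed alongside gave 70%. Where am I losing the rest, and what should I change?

My best bet is that much of it reaches the instrument but goes unidentified because it's so heavily modified. BSA shows that your reagents and instrument work, but shares few of this protein's difficulties. I'd consider these causes in order:

- The search is missing modified peptides. Mussel foot proteins are rich in DOPA, so allow variable oxidation (+15.995) on tyrosine. Add mono- and dihydroxyproline for fp-1, hydroxyarginine for fp-3, or phosphoserine for fp-5. Use a small database containing your species' variants, with five or six modifications per peptide and up to four missed cleavages. This won't apply to unmodified protein from E. coli.

- Trypsin gives unsuitable peptides. Lysine-rich stretches yield tiny fragments that are lost on desalting, while lysine followed by proline resists cleavage. Try a limited digest at 1:100 for 30 minutes to two hours, plus a separate chymotrypsin digest, and combine the results.

- The protein is crosslinking or precipitating. DOPA oxidizes readily at pH 8, so overnight digestion is risky, and browning is a warning. Extract in 5% acetic acid with 8 M urea, reduce with TCEP, and alkylate with NEM near pH 6.5, updating the search accordingly. Dilute below 1 M urea and digest briefly near pH 7 with 1 mM EDTA and a few millimolar ascorbate.

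- Peptides are sticking to surfaces. Use low-binding plastic, avoid glass and minimize transfers.

Start by searching the existing data again, which costs no sample. Calculate coverage against the mature sequence, and check that repeated peptides map to every occurrence. If coverage stays low, run the starting material, digest and any pellet on a gel. Material in the pellet or wells points to insolubility or crosslinking, a surviving band means poor cleavage, and complete disappearance suggests small peptides or adsorption.

If you're starting from plaques or threads, much of the protein is already irreversibly crosslinked, and 18% may be respectable. Extracting from the foot's phenol gland is then the better route.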